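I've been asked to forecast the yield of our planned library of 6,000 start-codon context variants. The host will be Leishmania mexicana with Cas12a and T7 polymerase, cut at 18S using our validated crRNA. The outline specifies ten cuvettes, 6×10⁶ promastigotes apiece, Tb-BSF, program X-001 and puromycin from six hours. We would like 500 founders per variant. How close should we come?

These settings are inherited from jobs where any handful of survivors counts as success. That sort of track record tells me almost nothing about capacity. A process can waste nearly all its input and never appear to fail, until someone needs each success to be a different one. I should multiply it out.

We would pulse 6×10⁷ cells altogether. With cutting, in this buffer, I can expect one integrant per 1,400–2,000, so 30,000–43,000. That's five to seven per variant. We would have a healthy-looking culture with about a hundredth of the intended coverage, and our ranking of variants would partly reflect founder luck.

I had been thinking of Cas12a as the source of the one-in-70-to-100 rate, but that figure also depends on the Lonza Basic Parasite Nucleofector kit. Tb-BSF gives up about 20-fold on the very same machine. I don't know why, so I won't try to imitate the kit by changing only one component.

I'll propose three kit cuvettes, each with 10⁸ cells in 100 µL of kit reagent, topped up to 120 µL with 10 µg of donor and 10 µg of crRNA template. That should give our three million. I'll order six and check the first by limiting dilution before committing the library.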